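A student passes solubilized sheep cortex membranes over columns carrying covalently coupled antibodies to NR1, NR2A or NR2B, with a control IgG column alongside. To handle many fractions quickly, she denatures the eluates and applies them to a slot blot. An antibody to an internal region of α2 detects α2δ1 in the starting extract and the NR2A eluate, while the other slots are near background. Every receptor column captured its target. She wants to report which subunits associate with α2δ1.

**1. Do her results establish that α2δ1 associates only with NR2A?**

No. The other columns may have collected α2δ1 in a form that her antibody recognizes poorly. Signal in the extract does not show that all forms are detectable, and denaturation leaves covalent modifications in place. The NR1 negative is especially doubtful because assembled receptors include NR1.

**2. How should she decide?**

She should test every eluate with antibodies to the α2 N terminus and δ1, keeping the internal probe as an extra. Each needs its own membrane with extract and IgG controls. Since slots reveal no sizes, she should confirm the signals on reducing Western blots. Association requires both added probes to exceed IgG reproducibly. "No detectable association" requires all probes to be negative despite successful capture.

**3. Could she just remove the sugars and keep one antibody?**

No. Little evidence exists on this discrepancy, and sugars may not cause it. Signal restored by PNGase F, relative to a mock digest, would support masking, but a slot that stayed blank would settle nothing.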